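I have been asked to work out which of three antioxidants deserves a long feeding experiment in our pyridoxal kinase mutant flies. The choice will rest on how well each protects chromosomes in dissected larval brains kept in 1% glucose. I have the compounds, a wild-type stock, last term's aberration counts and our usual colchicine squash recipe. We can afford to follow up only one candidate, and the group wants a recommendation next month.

My ranking depends on metaphases from mutant brains in glucose, and that is exactly where colchicine works poorly. I should expect about four in ten mitotic cells to hold on to a spindle, with some continuing into anaphase. Good wild-type slides would tell me nothing about this, because those cells arrest normally under the same handling.

Could I just supply the missing cofactor? Pyridoxal phosphate at 1 mM would help the arrest, but it would also remove damage that I need the antioxidants to act on. It gets its own rescue dish. Tyrosine suits my purpose because it cuts resistance by about half with no detectable effect on breaks.

I will dissolve tyrosine in warm 0.7% NaCl, let it cool and add fetal bovine serum to 10%, ending with 1.7 mM tyrosine (0.31 mg/mL). Everything goes into that medium from the start: both genotypes with and without 1% glucose, the candidate treatments and their solvent controls. Each dish holds 2 mL and stays at 25°C for four hours. I add colchicine to 10 µM at 2.5 hours, then move to hypotonic treatment and fixation at the end.

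For each group I want 800 metaphases spread over eight or more brains. I will rank the compounds against their solvent controls using 100 × aberrations / metaphases, worked out brain by brain. If chromosomes are too shattered to count, I switch every group to the percentage of cells with aberrations.

Before recommending anything, I will look for anaphases and stain spare brains for tubulin to see what fraction of mitotic cells still have spindles. Some will. Support for tyrosine is thin and covers one allele, so I also need mutants in glucose without it to confirm that breakage is similar. Last term's counts can still serve as a reference.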